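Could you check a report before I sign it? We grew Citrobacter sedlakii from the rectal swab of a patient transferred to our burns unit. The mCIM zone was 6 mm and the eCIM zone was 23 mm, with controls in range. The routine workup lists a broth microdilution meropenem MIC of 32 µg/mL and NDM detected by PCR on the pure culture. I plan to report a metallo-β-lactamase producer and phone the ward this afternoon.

Go ahead and sign it. This pair of tests deserves suspicion when an isolate is carbapenem susceptible, or has no MICs or gene results to back it up. In that setting, a chromosomal serine enzyme such as this species' SED-1 may exhaust the disk through sheer cell numbers, and EDTA may enlarge the zone by suppressing the bacteria. Inhibitor tests or sequencing are then needed before the result can be dismissed.

Your isolate is resistant at the ordinary MIC inoculum and carries NDM, which explains both the meropenem inactivation and the response to EDTA. The increase is 23 − 6 = 17 mm, well beyond the required 5 mm, so the standard reading applies. Having SED-1 does not stop this species from acquiring a real metallo-β-lactamase.

Report "Citrobacter sedlakii, metallo-β-lactamase detected (NDM)" with the susceptibility results. Call the ward and infection prevention, continue contact precautions, and follow your local rules for public health notification and isolate referral. There is no reason to hold the report for relebactam testing or an inoculum series.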